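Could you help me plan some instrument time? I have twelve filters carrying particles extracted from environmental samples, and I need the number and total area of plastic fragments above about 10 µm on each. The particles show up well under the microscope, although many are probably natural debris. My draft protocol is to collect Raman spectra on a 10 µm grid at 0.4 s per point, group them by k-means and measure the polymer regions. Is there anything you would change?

I would measure the particles in a photograph and use Raman only to identify them. Brief exposures give poor spectra near edges, so clustering tends to discard rims and sometimes whole fragments. You could lose around half the number and two thirds of the area. Patchy assignment also splits particles, which makes the count erratic.

1. Clamp each filter flat and photograph it in darkfield, with more than about 50 pixels covering your smallest target. Touching particles will merge, so deposit less material if the filter is crowded.
2. Apply a light blur, then threshold each pixel against its Gaussian-weighted local mean minus a constant. Start with a 49-pixel window for large particles and a separate 9-pixel pass for small ones.
3. Mark several images by hand. Adjust the windows, constants and size boundary to minimise the mean relative error in count, total area and summed Feret (calliper) diameters. Inspect misses and false positives separately, since they cancel in totals. Even experts can disagree by roughly 30%.
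4. Collect about 20 s of signal at each particle's centre and search it against a library. For curved or hollow pieces, shift the point well into the material. Probe several spots on some particles to confirm that one is representative.
5. Count the confirmed plastics and add up their optical areas. If you cannot measure all N objects, choose n at random and multiply both totals by N/n.

Keep careful mapping for particles with poor optical contrast or mixed composition.

Findings from different labs are mixed, so try your draft protocol on one field too. Overlay the map on the photograph, rejoin split regions and take long spectra from visible particles it skipped. Mapped area divided by confirmed optical area gives your own recovery. Report any totals from fast maps as probable underestimates, without scaling them by my rough figures.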